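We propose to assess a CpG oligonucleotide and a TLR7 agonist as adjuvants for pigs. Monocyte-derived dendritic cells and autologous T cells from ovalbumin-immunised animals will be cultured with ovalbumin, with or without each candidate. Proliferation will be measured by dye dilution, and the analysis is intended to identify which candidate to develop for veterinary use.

Low proliferation will not disqualify a candidate. CpG1826 and CL097 suppress mouse dendritic cell and OT-II cultures despite CpG's efficacy in mice, so we will check for similar behaviour in pig cells.

Candidates will be compared with matched antigen-only wells under solvent, 40 μM L-NMMA, 10 μM indomethacin and both. Combined treatment recovers most division in the mouse system, where the need to block two pathways, as opposed to raising the L-NMMA dose, remains uncertain. All arms will be reported, and inhibitors discontinued if solvent cultures show no suppression. Responses in pigs immunised without inhibitors will determine selection.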